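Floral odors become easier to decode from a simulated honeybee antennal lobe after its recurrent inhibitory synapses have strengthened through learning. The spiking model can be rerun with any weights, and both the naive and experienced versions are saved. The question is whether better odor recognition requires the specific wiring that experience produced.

The usual first move is to scramble the learned weights. But learning tailored inhibition to each cell's input, so scrambling can unbalance cells, and

accuracy lost = wiring benefit + scrambling damage.

One measurement cannot determine both terms. To remove the second, draw fresh weights from the naive distribution and multiply inhibition until the inhibitory-to-excitatory ratio equals the experienced model's. Leave learning off, check for similar firing, and refit the decoder. On held-out odor trials,

wiring benefit ≈ experienced accuracy − rescaled accuracy.

This can be almost zero even when scrambling ruins recognition.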